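**Study guide: When a location misleads**

A plant biologist would naturally assume that a tagged protein belongs wherever it glows. Yet in leaf cells incubated without light, one destined for the chloroplast's internal membranes can collect in its fluid interior instead. Insertion probably requires the proton gradient produced by illumination. An image records how far transport got, which may fall short of the address.

**Apply it.**

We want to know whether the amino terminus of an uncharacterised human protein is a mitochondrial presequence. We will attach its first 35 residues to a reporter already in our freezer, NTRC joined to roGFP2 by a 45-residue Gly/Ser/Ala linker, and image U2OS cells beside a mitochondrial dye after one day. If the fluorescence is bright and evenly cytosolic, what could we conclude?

This plan also infers an address from a stopping place, although a journey can fail for reasons unrelated to the address.

| Part | Leaf cells | Our assay |
|---|---|---|
| Destination | Internal membranes | Mitochondria |
| Stopping place | Chloroplast fluid | Cytosol |
| Obstacle | Darkness | The reporter's linker |
| False verdict | A soluble protein | No presequence |

The error runs toward false negatives, so we might discard a real targeting signal. We could conclude only that the fusion is made and largely fails to reach mitochondria. The cases share a pattern, but the linker's mechanism is unknown, and the fix here is a different construct.

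With 45 linker residues, this reporter stays cytosolic even behind a proven presequence. With 30, it reaches mitochondria. Attach the candidate to the 30-residue version, and make a positive control on that same version using the cytochrome c oxidase subunit 8 presequence. Image both against the dye. Cytosolic fluorescence counts against the candidate only if the control arrives, and even then shows only that this segment is insufficient to deliver this reporter.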